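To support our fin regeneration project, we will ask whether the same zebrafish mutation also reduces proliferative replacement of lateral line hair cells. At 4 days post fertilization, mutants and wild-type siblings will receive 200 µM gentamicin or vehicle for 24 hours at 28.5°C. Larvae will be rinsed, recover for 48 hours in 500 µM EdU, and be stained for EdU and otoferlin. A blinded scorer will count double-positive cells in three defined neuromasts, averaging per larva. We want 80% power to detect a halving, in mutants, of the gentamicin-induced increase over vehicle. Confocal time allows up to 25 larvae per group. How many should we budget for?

Your comparison is a genotype-by-treatment interaction across four groups. If the wild-type increase over vehicle is D and the standard deviation between larvae is s, detecting a halving with 80% power at a two-sided 5% level takes about 126 times (s/D) squared larvae per group, assuming similar variances. Twenty-five is therefore enough only if D is at least about 2.25 times s. Vehicle groups account for developmental hair cell addition, and averaging per larva avoids pseudoreplication, so the main question is how large a labeled increase your schedule will produce.

Adding EdU after washout works well following a brief neomycin treatment, because the label arrives before support cells respond. Your exposure lasts 24 hours. Although gentamicin has a delayed component of killing, 200 µM should destroy many hair cells within the first few hours. From memory, regenerative S phase peaks roughly 12 to 24 hours after injury, which would put much of it before your EdU arrives. A precursor that finishes replication then and divides into two hair cells leaves both unlabeled, however long the subsequent incubation.

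Later divisions would still give you some double-positive cells, but D would shrink, and losing half of it would quadruple the required sample at the same variance. More larvae also would not fix the bias: a mutant that merely responds late could have more of its divisions labeled and look normal or even enhanced.

As scheduled, the experiment runs a substantial risk of missing a real defect even at your imaging limit. Start EdU with the gentamicin or vehicle and keep it present through recovery, then use a small pilot of that schedule to estimate D and s. Reserve 25 per group, 100 larvae in total, for the revised experiment, treating 80% power as established only if the pilot supports a ratio of about 2.25 or better.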